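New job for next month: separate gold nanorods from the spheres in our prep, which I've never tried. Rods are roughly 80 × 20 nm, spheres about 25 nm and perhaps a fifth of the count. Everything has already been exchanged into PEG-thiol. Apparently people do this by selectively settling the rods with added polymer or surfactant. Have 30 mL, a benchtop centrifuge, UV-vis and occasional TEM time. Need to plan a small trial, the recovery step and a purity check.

I'd use free PEG, which suits your coating. It pushes particles together by depletion, and rods flocculate first because they have more contact area side by side. You're looking for the concentration that drops the rods and leaves the spheres suspended. The window depends on your coating, so it needs a screen.

Take a starting spectrum from 400 to 1,100 nm and save some material for TEM. Concentrate about 3 mL to a rod peak absorbance near 10, since dilute rods flocculate slowly. From a 30% w/v stock of PEG 20,000, set up 100 µL samples at 0, 1, 2, 4, 6, 8 and 12%, keeping gold concentration equal and salt at about 10 mM. Leave them overnight, then measure the diluted supernatants. Choose the lowest concentration that removes most of the rod band, around 800 to 850 nm, while leaving a pink liquid absorbing near 520 nm. If everything drops at once, take finer steps below that point.

To recover the rods, pipette off the supernatant and redisperse the sediment in water, sonicating briefly if needed. If the flocs settle slowly, try five minutes at 200 to 500 g, checking that the polymer-free control stays suspended. Wash out the PEG with two spins at roughly 7,000 g for 15 minutes. A second round usually improves purity at some cost in yield. Scale up in several tubes at the same gold concentration and similar liquid depth, and keep every supernatant.

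For purity, look for a higher ratio of the rod peak to the 520 nm peak, without broadening. Rods also absorb near 520 nm, so that peak won't vanish. Confirm by counting at least 300 particles before and after by TEM, across several grid squares because shapes segregate on drying.

If PEG gives no clean window, try CTAC micelles at roughly 50 to 300 mM, provided surfactant is acceptable downstream. Sucrose gradient centrifugation is a good fallback for small amounts.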